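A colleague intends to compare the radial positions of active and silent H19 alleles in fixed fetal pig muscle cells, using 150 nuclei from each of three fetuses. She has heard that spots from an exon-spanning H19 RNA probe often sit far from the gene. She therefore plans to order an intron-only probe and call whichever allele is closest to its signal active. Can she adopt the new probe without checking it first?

No. She is right to drop the exon-spanning probe, since about three quarters of its single spots lie away from both H19 loci in these cells, sometimes by over 2 µm. Most likely the RNA departs from the gene and builds up at another site, though off-target signal or displacement during preparation could also be responsible. An intron-only probe is a sensible candidate, but it may or may not mark the gene. She can find out by sequential RNA–DNA FISH, for example as follows.

1. Prepare enough permeabilized, undenatured, 3D-preserved cells to score 50–100 nuclei. In parallel, probe a reference such as DLK1, which stays at its locus in this tissue.
2. Treat a control slide with 200 µg/ml RNase for 1 h at 37 °C before hybridization.
3. Hybridize the biotinylated probe to the RNA, and stabilize the signal by developing it with streptavidin–peroxidase and tyramide.
4. Permeabilize again with 0.25% Triton X-100 in cytoskeleton buffer for no more than 3 min.
5. Denature the cells with a differently coloured DNA probe for the locus at 75 °C for 8 min, and hybridize overnight at 37 °C.
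6. Collect confocal stacks and measure in 3D from each RNA spot's centre to the nearest allele's centre. A workable cutoff is 1 µm, just over three z-steps of 0.284 µm.
7. Accept the probe if its spots are RNase-sensitive and adjoin an allele about as often as the reference spots do.

If many spots remain distant, the closest allele need not be their source. She could then try the linked IGF2 transcript and repeat the check. Where imprinting is established, it could tag the paternal copy, leaving the other as presumably maternal.

She should run the pilot first, identify alleles only with a tag that passes, and take radial positions from the DNA signals.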